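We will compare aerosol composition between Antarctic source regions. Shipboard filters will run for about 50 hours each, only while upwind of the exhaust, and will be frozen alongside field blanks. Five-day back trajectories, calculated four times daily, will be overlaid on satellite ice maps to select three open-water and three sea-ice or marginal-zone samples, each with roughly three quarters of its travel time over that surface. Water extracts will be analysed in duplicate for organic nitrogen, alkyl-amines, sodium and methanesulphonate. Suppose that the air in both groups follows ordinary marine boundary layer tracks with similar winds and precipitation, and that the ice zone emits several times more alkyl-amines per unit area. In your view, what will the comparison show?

The natural expectation is that the sea-ice and marginal-zone filters will carry more alkyl-amines per cubic metre of air. Emitted amines are readily taken up by acidic marine aerosol as aminium salts, which water extraction recovers well.

The main thing that could blur this is the mixed history of each filter, since about a quarter of the travel time lies outside its assigned region. As a rough illustration, if ice emits five units and open water one, the time-weighted inputs are four for the ice group and two for the open-water group. A fivefold source contrast thus becomes about twofold, with the exact value depending on which surface the air crossed most recently. Erasing it would take something systematic, such as heavier washout along the ice routes or air passing above the boundary layer there. Similar precipitation, winds and low-level tracks leave little room for either.

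Sodium will indicate the sea-spray contribution, and amine-to-sodium ratios should also be higher in the ice group. Methanesulphonate may be elevated, but that depends on dimethyl sulphide emissions. Organic nitrogen should rise to the extent that amines contribute to it. Three filters per group will give only an approximate effect size, as duplicate analyses measure analytical precision alone.

The expected reading holds: ice-influenced samples should be richer in alkyl-amines, probably by a smaller factor than the difference in emissions.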